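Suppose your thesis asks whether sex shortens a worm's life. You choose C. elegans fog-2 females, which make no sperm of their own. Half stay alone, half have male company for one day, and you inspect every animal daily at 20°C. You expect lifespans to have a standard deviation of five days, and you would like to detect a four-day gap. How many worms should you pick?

Each lifespan in your final table comes from a worm that avoided every other way of leaving the experiment. For virgins, you might guess that the chief danger is drying out while searching for mates. That is rare. Far more often the intestine bursts through the vulva, which can remove over half the group. Retained oocytes might be responsible, although that is untested.

Give the females a day with males and rupture almost disappears. However, they now carry enough sperm to make embryos even as egg laying deteriorates, and roughly half die with larvae inside them.

Now do the arithmetic. Sixteen times the squared ratio of standard deviation to difference gives 25 deaths for 80% power at the usual 5% level. Only 40–45% of either group will die of old age, so divide by that fraction. You need around 60 apiece, before allowing for unsuccessful crosses.

Laboratories do not all see the same pattern, so follow a pilot through its entire life and tabulate losses by cause. Remember also that your two remaining groups were selected differently. Say so, and repeat the comparison treating rupture and hatching as deaths.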